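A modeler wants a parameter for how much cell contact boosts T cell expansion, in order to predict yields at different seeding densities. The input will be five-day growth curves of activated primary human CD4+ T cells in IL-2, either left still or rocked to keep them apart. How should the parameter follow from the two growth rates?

Growth depends partly on IL-2 sensing through CD25. Rocked cells can carry less CD25 and ICAM-1 despite added IL-2, possibly in part because of plate format. Schematically, then:

Rate gap = contact effect + other motion and cell-state effects + plate effect.

Identical plates, volumes, densities and feeding remove the last term. Marker shifts differ between labs, so probe the middle term by calculating log2(rocked / still intensity) for both markers in each donor. If both are stable, fit the parameter as planned. If either shifts, model the gap as rocking's combined effect.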